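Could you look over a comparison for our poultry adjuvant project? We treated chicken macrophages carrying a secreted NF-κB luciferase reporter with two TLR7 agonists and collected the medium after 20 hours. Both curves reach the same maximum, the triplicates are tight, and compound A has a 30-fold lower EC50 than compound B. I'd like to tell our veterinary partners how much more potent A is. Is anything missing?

You need a second harvest time. Luciferase builds up in the medium, and a slower agonist can keep gaining apparent potency after a faster one has settled. Your gap could therefore be quite different earlier or later, however clean the curves look.

Repeat both full titrations under matched conditions, trying 8 and 20 hours. Add enough dilutions to capture a 100-fold shift, and confirm that the early curves have both plateaus. That range is a precaution, since the evidence for large shifts is thin and comes from another receptor.

For each compound, calculate S = EC50(early)/EC50(late). The ratio EC50_B/EC50_A changes by S_A/S_B. Across independent experiments, test whether the log of that factor differs from zero. If so, add harvests to see whether the ratio settles.

Also follow p65 phosphorylation, normalized to a loading control, from minutes to several hours. Give each agonist at its own 20-hour EC80 so the doses are equally effective. This can reveal a lag, though not its cause.

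If the shifts match, give your partners one ratio for that window. Otherwise, give each ratio with its time. For now, say "30-fold at 20 hours, and possibly very different at other times."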